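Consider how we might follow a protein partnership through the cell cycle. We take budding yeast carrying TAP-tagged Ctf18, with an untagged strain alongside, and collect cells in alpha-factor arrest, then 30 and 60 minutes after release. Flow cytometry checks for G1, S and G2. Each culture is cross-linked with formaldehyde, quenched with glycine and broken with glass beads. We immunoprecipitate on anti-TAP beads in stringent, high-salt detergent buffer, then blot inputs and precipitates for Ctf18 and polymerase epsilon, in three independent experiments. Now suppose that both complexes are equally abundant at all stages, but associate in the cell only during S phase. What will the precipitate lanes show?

If I follow a Ctf18 complex through this, it starts in an arrested cell with polymerase epsilon present but not bound to it. About 30 minutes after release the two are together, and by 60 minutes they have largely parted. Could the cell move out of S phase while being collected? Formaldehyde enters and halts progression within minutes, which is short against an S phase of roughly 20 to 30 minutes. Provided it is added promptly, the timing blurs only slightly, and flow cytometry will reveal any stragglers. Some partners become covalently joined, and glycine then quenches the remaining formaldehyde.

At lysis, my Ctf18 complex meets polymerase molecules that the cell had kept from it. Could they pair now? To erase the pattern, new pairs would have to form and survive washing about as efficiently as cross-linked ones. But both partners are now diluted, chemically modified and surrounded by salt and detergent, with little reactive formaldehyde left to secure a new contact. Each wash favours the links made in the cell. The untagged strain cannot test this possibility, since it only reports sticking to beads, but I would expect a faint background at most.

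I therefore expect similar Ctf18 in all three tagged precipitates, with polymerase epsilon clearly enriched at 30 minutes, absent or faint in G1, and low again at 60 minutes, with any remainder tracking cells still replicating. Inputs should be even across the time course, and the untagged precipitates should be essentially blank for both proteins.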